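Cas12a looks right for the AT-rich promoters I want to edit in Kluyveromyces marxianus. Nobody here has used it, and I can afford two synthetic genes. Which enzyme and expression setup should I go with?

Go with LbCas12a, which works well in several yeasts and uses a TTTV PAM.

1. Order it codon-optimised with a C-terminal SV40 nuclear localisation signal. Express it from a TEF1 promoter on a panARS plasmid with hygromycin selection.
2. Spend the second synthesis on a guide cassette with a K. marxianus Pol III promoter, two Lb direct repeats flanking a Golden Gate site, and a poly-T terminator. Clone 23 nt spacers as oligos.
3. Test on ADE2 at 30 and 37 °C, scoring red colonies.

Avoid four or more consecutive Ts in spacers, since they can terminate transcription. If your promoters make that impossible, order a ribozyme-flanked Pol II cassette instead. For precise edits, use PAM-destroying donors with 500 to 1,000 bp arms, ideally in a ku70 or lig4 mutant, because end joining dominates.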